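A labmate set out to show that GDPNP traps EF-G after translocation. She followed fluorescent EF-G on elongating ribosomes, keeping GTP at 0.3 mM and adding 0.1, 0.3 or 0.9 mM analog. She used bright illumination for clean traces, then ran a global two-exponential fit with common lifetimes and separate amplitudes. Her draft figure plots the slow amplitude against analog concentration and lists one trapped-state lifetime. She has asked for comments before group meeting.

The fit assumes something these data ought to test, namely that analog changes only how often trapping occurs. EF-G apparently can lose GDPNP without leaving the ribosome, then either bind GTP and finish or bind analog and keep waiting. Stalls can therefore grow severalfold with the ratio, and a common lifetime conceals that growth.

She should first refit each condition by maximum likelihood with its own slow lifetime and fraction, censoring truncated events. Next she should measure bleaching and apply 1/τ = 1/τobserved − 1/τbleach. A dye that lasts only as long as the stall halves the apparent dwell, so her bright illumination could disguise a real trend.

Her series also changes total nucleotide. She should repeat the three ratios at a fixed 1.2 mM total, include GTP alone, and take dimmer movies lasting several minutes.

The figure should plot both parameters against ratio. A flat lifetime would justify her single number. A rising one, with continuous fluorescence through each event, would support exchange, though it would not show it directly.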